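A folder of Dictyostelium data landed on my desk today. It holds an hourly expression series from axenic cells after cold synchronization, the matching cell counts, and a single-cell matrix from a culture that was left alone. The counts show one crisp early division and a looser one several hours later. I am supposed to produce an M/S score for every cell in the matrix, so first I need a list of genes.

The crisp division is tempting, but anchoring on it could make me call growing G2 cells M/S. It barely reproduces the normal program, and transcripts run ahead of cell counts. I want the lead-in to the second division, around 5–7 hours, against the growth peak around 3 hours. Hours 0–2 stay out of that test.

To settle the windows, I will rescale each well-detected gene to percentages of its normalized total, keep those peaking more than 1.5 median absolute deviations above their median, and sort them by peak hour. Separately, I will cluster the single cells and extract cytokinesis and growth markers at AUC above 0.8. Hypergeometric overlaps, against genes common to both datasets, will place those markers in time. I cannot rely on annotation, since hour 1 looks mitotic too.

My final genes must peak in the M/S window and significantly exceed the reference. They should fall after division, and a mostly ribosomal list would mean trouble. This contrast is unbenchmarked, so I will ask about PCNA reporter cells for validation.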